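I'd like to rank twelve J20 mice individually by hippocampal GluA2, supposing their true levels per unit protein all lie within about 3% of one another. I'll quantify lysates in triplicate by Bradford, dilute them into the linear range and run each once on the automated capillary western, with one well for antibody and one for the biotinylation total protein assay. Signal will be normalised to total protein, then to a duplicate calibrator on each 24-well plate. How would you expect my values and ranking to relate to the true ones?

I need to work out which errors cancel, because a 3% total range implies a standard deviation between mice of only about 1%.

Dividing by total protein should remove Bradford error shared by both aliquots. But GluA2 and total protein are measured in different wells and capillaries, with different chemistries. A slightly underloaded antibody capillary has no matching deficit in its partner, so their independent errors add. If each varies by roughly 5 to 10%, the ratio varies by about 7 to 14%. Ranking would need precision well below 1%, since neighbouring mice differ by around 0.3%. Triplicate Bradfords and linear-range loading cannot provide that.

Does the calibrator help? It corrects a shift shared by a plate, but dividing everything by one number leaves the order within that plate unchanged. Twelve mice already need 24 wells, so the calibrators force a second plate. Each plate's calibrator then contributes its own error, perhaps 5 to 10%, shifting one batch against the other.

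I would expect the measured values to span roughly 20 to 45%, far beyond the true range, and the ranking to be essentially random, with an expected correlation to the truth of only about 0.1. The apparent highest and lowest mice would probably change on a rerun. Loading one lysate repeatedly would establish the actual noise, but even reaching 1% precision would take around a hundred measurements per mouse. I would report the mice as indistinguishable at this assay's resolution and not rank them.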